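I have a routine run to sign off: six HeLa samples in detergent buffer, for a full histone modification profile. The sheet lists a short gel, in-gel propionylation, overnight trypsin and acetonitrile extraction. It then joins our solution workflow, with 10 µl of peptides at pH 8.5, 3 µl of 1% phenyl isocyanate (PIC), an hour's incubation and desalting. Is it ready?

Two procedures have been spliced together, and the second was sized for cleaner material than the first may deliver. If anything reactive crosses that join, a normally generous excess of reagent can run short.

I can't say that gel residue actually eats PIC, but I know that peptides from gels come out partly unlabeled at this dose. My labeled peaks would shrink, and the supposedly full profile might omit its scarcest marks.

So it isn't ready. I'm changing the stock to 5% (v/v), made fresh in the hood from 5 µl of PIC and 95 µl of acetonitrile. The addition stays at 3 µl per 10 µl, and the incubation becomes 90 minutes at 37 °C. I'll underline the concentration, so that nobody assumes resetting the timer is enough.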